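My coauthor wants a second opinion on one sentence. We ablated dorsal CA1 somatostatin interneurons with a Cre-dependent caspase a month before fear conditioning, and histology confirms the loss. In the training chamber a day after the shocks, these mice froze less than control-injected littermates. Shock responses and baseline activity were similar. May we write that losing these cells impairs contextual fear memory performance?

Low freezing sometimes arises because mice learn with interneurons silenced and are tested with them active. That design calls for off-on-off silencing in novel and training contexts to check for a hidden memory, as recovery varies between labs.

Your cells were gone during both conditioning and testing, so there is no missing training state to restore. Compare percent freezing between groups as usual, and keep your sentence if the difference is reliable. "Performance" is the right word, because a permanent lesion can affect learning, consolidation or retrieval.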